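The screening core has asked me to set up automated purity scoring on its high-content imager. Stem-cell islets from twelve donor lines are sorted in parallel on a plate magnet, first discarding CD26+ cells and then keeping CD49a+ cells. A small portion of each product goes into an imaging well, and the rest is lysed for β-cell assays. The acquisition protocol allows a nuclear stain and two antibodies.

The software can only name what I stain. With this bead sequence, δ cells may remain on the magnet beside β cells, and an insulin/SLC18A1 panel would file them under "other" while they contributed to every lysate. I will use insulin with somatostatin instead. From sparsely seeded wells, the pipeline will classify several hundred cells and report insulin-only and somatostatin-only counts over total nuclei, keeping double-positives separate. Those ratios estimate β purity and δ content. This carryover is not seen consistently across labs, so I will check all twelve lines.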